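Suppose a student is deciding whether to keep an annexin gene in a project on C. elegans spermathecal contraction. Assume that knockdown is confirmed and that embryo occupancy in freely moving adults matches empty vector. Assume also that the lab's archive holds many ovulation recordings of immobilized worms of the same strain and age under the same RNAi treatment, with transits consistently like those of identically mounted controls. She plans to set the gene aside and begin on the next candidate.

**1. How are these two kinds of data produced?**

An occupancy count comes from worms that crawl until they are scored, and gives the fraction of spermathecae holding an embryo at that moment. A recording follows an individual ovulation in a worm held still, and shows whether the embryo gets out.

**2. When is it a mistake to set a gene aside after a normal count?**

It is a mistake to treat the gene as excluded when the count is the only evidence. The example to remember is gpb-2, whose knockdown looks ordinary by occupancy even though something like half of its transits fail in immobilized animals. A candidate supported only by a normal count should be filmed or left open.

**3. Does this student need to collect anything more?**

She does not. The archive already supplies plenty of movies with the right strain, treatment and controls, and the knockdown is confirmed. Both assays look normal, so new movies would repeat existing work. She should note that neither assay shows a defect, cite the archived files beside her count, and move to the next candidate.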